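A transposon inserted in a maize chromosome has two ends, present in equal numbers. Yet after PCR and sequencing, one may give hundreds of reads and the other none, probably because neighbouring sequence affects amplification and alignment. Demanding both ends discards real insertions. Whenever recovery depends on sequence, what comes out misrepresents what went in.

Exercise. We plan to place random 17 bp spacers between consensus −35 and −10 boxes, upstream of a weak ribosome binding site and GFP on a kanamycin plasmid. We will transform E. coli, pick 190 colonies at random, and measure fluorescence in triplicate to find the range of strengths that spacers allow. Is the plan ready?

Solution. Colony formation, like PCR, stands between the mixture and the measurement, and a sequence that fails there goes unseen however fairly we pick. The counterpart of the silent end is a promoter whose host never grows. In this architecture, the casualties appear to be the strongest.

The plan therefore needs controls. Near-optimal libraries can lose most variants even with weak translation, leaving a false ceiling and an excess of motifs that dampen transcription. Build a weaker library with 15 bp spacers and another without promoter boxes, matching DNA amounts and competent cells and replicating assemblies. Compare colony yields, then sequence several dozen clones from each. If yield falls short or motifs are enriched over the promoterless control, report the top value only as a lower bound.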